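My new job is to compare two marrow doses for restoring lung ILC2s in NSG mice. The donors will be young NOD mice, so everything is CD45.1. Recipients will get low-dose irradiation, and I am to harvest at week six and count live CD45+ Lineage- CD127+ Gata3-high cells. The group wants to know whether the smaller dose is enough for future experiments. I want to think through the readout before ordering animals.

Each count will be the sum of donor cells that land in my gate and anything from the host that lands there too. With CD45.1 on both sides, the cytometer can't separate them. A small host contribution would matter most at the low dose, where it could make a failed graft look like a modest success.

Can I assume that contribution is zero? Certain Rag2-/- Il2rg-/- mice, never irradiated or transplanted, carry a few Lineage- CD127+ Gata3-high lung cells that lack ST2 and CD25. That varies from lab to lab, and NSG is another strain, so for me it is a reason to look.

First, and above all, I need about three NSG mice that get the same irradiation and no marrow. I'll harvest them with the recipients and add a normal NOD lung to show that the stain works. The panel will cover viability, CD45, Lineage, CD127, Gata3, RORγt, ST2 and CD25, with fluorescence-minus-one tubes. I must record as many events from controls as from recipients, or an empty gate will mean little.

If NOD fills the gate and ungrafted NSG doesn't, I can use the planned count, keeping those controls in later runs. If NSG cells do show up, I'll count them and inspect ST2 and CD25.

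Provided both are absent, I'll accept only Gata3-high RORγt- cells expressing both, drawing the boundaries against the ungrafted lungs. I'm borrowing that gate from another strain, so its performance here is an open question. Cells missing either marker go in an unassigned column, since some could be donor cells.

If host cells carry the markers, the low dose sits near background, or the unassigned column decides the comparison, I'll sort the cells and genotype Il2rg. A different supplier, tissue or conditioning regimen will mean checking again.

I'm adding three NSG mice and one NOD mouse to the order today.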